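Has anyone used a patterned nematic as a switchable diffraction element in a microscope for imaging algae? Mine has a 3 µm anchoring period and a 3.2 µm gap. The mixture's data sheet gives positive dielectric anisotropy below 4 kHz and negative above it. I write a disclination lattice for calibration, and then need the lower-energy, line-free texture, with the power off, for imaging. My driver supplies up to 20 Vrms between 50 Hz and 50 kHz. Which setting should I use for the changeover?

Best answer: The sign change at 4 kHz is the useful detail. Although the dielectric anisotropy vanishes at that crossover, driving near it sets off strong director fluctuations that can tear up your lattice. Going straight to a low frequency raises the bulk director without necessarily getting over the barrier between textures. Fragments of lattice can then reappear during imaging, even if you used all 20 Vrms.

Locate the crossover inside the warmed microscope by finding where the field's aligning effect reverses. If it is still around 4 kHz, try 8 Vrms and lower the frequency steadily from 12 kHz to 1 kHz over tens of seconds. Wait there until the cell is largely vertical and the lines have disappeared, then power down. Surviving lines call for a slower pass or slightly more voltage.

Evidence across mixtures is limited, so verify several changeovers after full relaxation. With your fine period, crossed polarizers may hide lines, so look without them too. Isolated domain boundaries can remain, as will lines forced by anchoring flaws, but repeating lattice patches mean incomplete erasure.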